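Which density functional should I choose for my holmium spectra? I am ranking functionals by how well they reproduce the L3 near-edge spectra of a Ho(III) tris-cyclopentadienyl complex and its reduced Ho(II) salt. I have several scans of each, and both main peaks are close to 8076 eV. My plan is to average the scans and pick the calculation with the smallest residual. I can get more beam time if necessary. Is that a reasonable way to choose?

A quick ranking could reward a functional for matching an oxidized sample. Your peak positions cannot rule that out, nor do they show that the salt decomposed. Ho(II) here is 4f¹⁰5d¹, and its white line lies only about 0.5 eV below the precursor's. The familiar 7–8 eV shift requires an added 4f electron. Establish what you measured by examining the rising edge first.

1. Collect the salt, precursor and a 1:1 mixture under identical settings, recording a calibration foil simultaneously. Work in vacuum at 100 K or colder with the beam unfocused. Focusing it on a room-temperature sample can cause oxidation in seconds.
2. Normalize and take the second derivative, d²μ/dE². Keep the grid and smoothing the same throughout, using the least smoothing that gives a repeatable precursor shoulder.
3. Locate that shoulder as an extra minimum near 8073 eV, about 2–3 eV below the precursor's maximum. Use your own reference position, and don't confuse it with the white line's own minimum.
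4. Inspect the salt at that energy. This is the deciding step. The minimum weakens in the mixture and vanishes on reduction, so its absence supports predominantly Ho(II), provided both references show it at similar noise. A weak dip means Ho(III) contamination. Compare your first and last scans to see whether it grows in.
5. Confirm the small peak shift from the zero crossing of dμ/dE. Finally, admit air and measure again. The peak should move to the Ho(III) position. Note whether the shoulder appears, but don't require it, since air need not regenerate anything like your precursor.

Rank your functionals against the scans that pass. Describe those as predominantly divalent, because this qualitative test has no established detection limit. If the ranking depends on small differences, measure a mixture series to learn how much Ho(III) you could be missing.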